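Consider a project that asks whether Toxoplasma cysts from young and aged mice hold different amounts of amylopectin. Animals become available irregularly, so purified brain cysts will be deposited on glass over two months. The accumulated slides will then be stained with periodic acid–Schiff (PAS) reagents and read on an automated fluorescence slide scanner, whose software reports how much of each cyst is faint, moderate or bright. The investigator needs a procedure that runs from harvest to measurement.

The most consequential choice comes on harvest day. Freezer-cold methanol seems a natural preservative because alcohol keeps glycogen from dissolving. Amylopectin granules, however, are already insoluble in water, and fixing and storing cysts in methanol at −20 °C weakens their PAS fluorescence. Groups may keep their order, but the scanner will assign pixels to dimmer classes and understate the stores.

1. Fix every slide for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS).
2. Hold the slides in PBS at 4 °C until staining.
3. Rinse three times in tap water and oxidize in 0.5% periodic acid for exactly 5 minutes.
4. Apply Schiff reagent, diluted 1:10 in tap water, for exactly 10 minutes in darkness, then rinse ten times. Try 1:4, 1:10 and 1:20 beforehand to check dynamic range.
5. Mark cyst walls with fluorescein-conjugated Dolichos lectin.
6. Disable automatic exposure and choose one red-channel setting that leaves the brightest cysts unsaturated. Capture the central optical section of about 30 random cysts per condition.
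7. Sort pixels into background, low, intermediate and high bins, starting with 8-bit cutoffs of 10, 25 and 50. Adjust these to the histograms once, then divide each bin's count by the cyst's total pixel count.
8. Verify specificity on a spare slide digested before staining with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer, overnight at room temperature. It should lose most of the signal seen with buffer alone.

Reserve separate slides for DNA stains, antibodies and red mitochondrial dyes, with which PAS interferes, and never combine intensities from different fixatives.

The methanol effect is known only qualitatively, and its mechanism is unexplained. Moving paraformaldehyde-fixed slides into methanol is untested. Shelf life in PBS is also unknown, so divide one preparation and compare brief storage with the full two months.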